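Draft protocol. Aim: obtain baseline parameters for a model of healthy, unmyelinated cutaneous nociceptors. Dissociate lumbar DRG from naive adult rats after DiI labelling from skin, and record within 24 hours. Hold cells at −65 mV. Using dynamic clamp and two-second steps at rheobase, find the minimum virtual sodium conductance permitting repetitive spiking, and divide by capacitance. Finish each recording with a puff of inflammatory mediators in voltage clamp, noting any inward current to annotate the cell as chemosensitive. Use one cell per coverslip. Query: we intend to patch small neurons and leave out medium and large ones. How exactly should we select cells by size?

The main issue is whether a small soma is a reasonable guide to the cells you want to model. In adult rat DRG, neurons below about 30 µm are predominantly unmyelinated, and most are nociceptors. Some low-threshold C fibres, thermoreceptors and thinly myelinated neurons overlap that range, but a tighter cutoff would not cleanly remove them. DiI takes care of the cutaneous origin.

Could the cutoff discard an important population? That would worry me more after injury or inflammation, when larger neurons can change phenotype, but your rats are naive and you want baseline C-fibre properties. The mediators cannot sensitise the measurement either, because they come last and each coverslip supplies only one cell.

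Next I would check whether size distorts the normalisation. At roughly 1 µF per square centimetre, a smooth sphere 20 µm across has about 13 pF, and one 30 µm across has about 28 pF, with real cells often somewhat higher. Dividing by capacitance handles that twofold range to a first approximation. Neurites could add poorly clamped membrane, but outgrowth should be modest within 24 hours. With a series resistance of a few megohms, the charging time is around 0.1 ms, which is workable for dynamic clamp with ordinary compensation.

I see no good reason to depart from the usual selection, and I am fairly confident it suits your aim. Take healthy, DiI-positive neurons with a soma diameter of 30 µm or less, measured before patching as the mean of the long and short axes on a calibrated image. Fix that limit in advance and sample across the range beneath it. Use capacitance for normalisation and the mediator response as an annotation, as you planned, and describe the cells as putative cutaneous C nociceptors.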